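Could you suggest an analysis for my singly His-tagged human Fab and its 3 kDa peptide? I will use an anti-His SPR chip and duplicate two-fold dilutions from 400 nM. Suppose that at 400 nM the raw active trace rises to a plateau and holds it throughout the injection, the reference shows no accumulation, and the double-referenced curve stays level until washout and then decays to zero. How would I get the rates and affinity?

Fit the whole double-referenced series globally with a 1:1 model. Trimming and separate fitting are for those singly His-tagged Fab and antigen pairs whose association signal turns downward on anti-His chips at high concentrations, particularly with peptides. Other pairs are spared, and the traces you describe put yours among them. Your highest concentration holds its plateau over a clean reference, showing neither Fab loss nor over-subtraction. Keep both phases intact, share kon and koff across all concentrations, and report KD = koff/kon.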